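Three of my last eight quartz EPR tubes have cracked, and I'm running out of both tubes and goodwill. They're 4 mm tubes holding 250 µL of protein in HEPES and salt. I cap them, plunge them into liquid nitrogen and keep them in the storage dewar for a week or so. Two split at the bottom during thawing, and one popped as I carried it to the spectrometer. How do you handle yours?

I'd freeze them slowly from the bottom up and keep liquid nitrogen out of the tubes, because you probably have two problems.

The split bottoms point to plunging, which freezes a plug on top so the ice below expands against the quartz. The crack often shows only on thawing. The pop was most likely nitrogen that seeped past the cap during storage and boiled as you walked.

- To freeze, touch just the tip of the uncapped tube to the nitrogen, wait for the fizzing to settle, then lower it about 1 mm per second. Keep anaerobic samples under argon or nitrogen only until frozen, as argon condenses too.
- Add 10 to 20% glycerol if your protein tolerates it, to reduce ice stress.
- Store tubes in the vapour phase, or uncapped if submerged, and carry them in a small dewar.
- To thaw, remove any cap, let trapped nitrogen boil off, then warm from the top of the sample downwards so expansion has somewhere to go.
- Ask whether 150 to 200 µL would fill your cavity, since shorter columns crack less.

Treat the tubes already in storage as potentially pressurised. Wear a face shield and cryogenic gloves, and uncap them while still cold, pointing away from everyone. Before reusing empties, inspect the bottoms under a bright light and retire any with scratches or star cracks.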